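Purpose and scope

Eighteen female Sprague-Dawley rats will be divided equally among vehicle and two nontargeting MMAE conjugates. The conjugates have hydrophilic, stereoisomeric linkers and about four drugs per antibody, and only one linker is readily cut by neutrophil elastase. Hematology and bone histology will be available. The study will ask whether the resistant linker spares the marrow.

The primary comparison will follow four intravenous doses of 10 mg/kg, given on days 1, 8, 15 and 22. An analysis after one dose could miss the benefit, since both linkers can leave reticulocytes near vehicle levels at a week even though continued dosing causes far greater depletion with the sensitive one.

Before dosing, we will confirm differential cleavage by mass spectrometry, matched hydrophobicity, and comparable plasma binding by size-exclusion chromatography. Study samples will be used to verify similar antibody exposure and to measure unconjugated MMAE, which we expect to be higher in the sensitive group.

The primary endpoints are neutrophil and reticulocyte counts on days 23 and 29, together with myeloid and erythroid cellularity grades in sternum and femur on day 29. Each conjugate will be compared with vehicle and with the other. Predose counts on day 8 are secondary, and similarity there will not end the study.

We will conclude that the resistant linker spares marrow if the late counts and histology show clearly less depletion at comparable antibody exposure.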